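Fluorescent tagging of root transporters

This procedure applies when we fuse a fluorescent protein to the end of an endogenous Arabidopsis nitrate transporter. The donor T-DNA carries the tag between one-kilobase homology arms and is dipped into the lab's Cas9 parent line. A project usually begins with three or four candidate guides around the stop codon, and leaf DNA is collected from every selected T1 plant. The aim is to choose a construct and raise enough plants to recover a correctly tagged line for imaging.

1. Measure indels for each guide separately in about twenty transformants of the parent line. Better cutters tend to give more knock-ins, but a guide's performance in an all-in-one vector may not transfer to this background.

2. Clone a single cassette of the top guide into the donor. Adding more looks like cheap insurance, yet at a site that already targets efficiently it may give no additional cutting and can lower precise tagging severalfold. Using different guides does not avoid this risk.

3. Log junction-positive plants and precise plants separately. A precise call requires the correct full-length tagged allele, amplified with primers outside both arms. Never skip this step, because junction rates can stay high in a construct that yields very few usable lines.

4. Accept the construct when a few percent of T1 plants are precise. At that level, extra cassettes offer little and may do harm.

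5. If precise yield is poor, try the runner-up guide alone and a construct with three identical or four different cassettes. Poorly targeted sites are where additions can pay off. They are also an option when guides cannot be tested. Dip the original construct at the same time so that batch differences do not mislead you. The same U6 promoter may be repeated, as this does not appear to cause silencing.

6. Raise about 3/p transformants, where p is the precise rate. This gives a 95% chance of at least one tagged plant and means 100 plants at 3% or 300 at 1%. Using the junction rate would leave the screen too small.

7. Before adopting a larger construct, confirm that it improved indel frequency and precise yield. Compare precise counts by Fisher's exact test or test for a trend with cassette number, since small counts often differ by chance.

These rates are only guides. Support comes from few loci, and findings elsewhere are mixed, so use step 7 to check the rule for your gene.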